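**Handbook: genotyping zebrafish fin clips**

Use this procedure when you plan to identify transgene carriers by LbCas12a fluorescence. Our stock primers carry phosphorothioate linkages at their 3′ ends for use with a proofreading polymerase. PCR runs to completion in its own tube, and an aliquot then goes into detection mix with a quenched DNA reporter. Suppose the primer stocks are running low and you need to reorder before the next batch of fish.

1. **Reorder the same primers.** Phosphorothioate falls short when a short strand has to outlast activated LbCas12a, which cuts even fully phosphorothioate or 2′-O-methyl reporters. Such strands need locked nucleic acid at every position and, since labs' results disagree, a check against plain DNA with and without target. These primers finish their work before meeting the enzyme, so cutting them costs nothing.
2. **Amplify as usual.** The end linkages are there to limit trimming by the polymerase, and they suit that job.
3. **Include a known carrier, a wild-type fish and a water blank.** The carrier shows that amplification and detection work, while the other two reveal background or contamination.
4. **Transfer the finished PCR into detection mix at the post-PCR bench.** Working there keeps amplicons out of future reactions.
5. **Read fluorescence at 37 °C.** The signal comes from the labeled reporter, so fragments of leftover unlabeled primer add none.
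6. **Score against the controls.** A clear rise above wild type indicates the transgene, so keep those fish as carriers.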